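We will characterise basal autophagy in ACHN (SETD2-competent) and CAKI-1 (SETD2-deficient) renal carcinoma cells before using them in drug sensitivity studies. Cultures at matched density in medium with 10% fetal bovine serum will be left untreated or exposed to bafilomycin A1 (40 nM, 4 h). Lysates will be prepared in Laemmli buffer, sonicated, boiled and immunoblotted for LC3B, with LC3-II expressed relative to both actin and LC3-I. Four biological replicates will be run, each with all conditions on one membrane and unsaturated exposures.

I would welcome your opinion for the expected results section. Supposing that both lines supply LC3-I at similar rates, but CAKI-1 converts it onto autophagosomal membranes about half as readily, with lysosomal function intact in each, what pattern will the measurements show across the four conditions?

Cytosolic LC3-I is conjugated to phosphatidylethanolamine on autophagic membranes to form LC3-II, which migrates faster on the gel. LC3-II is then either recycled or degraded in lysosomes. Bafilomycin blocks that degradation, so the LC3-II gained over four hours estimates flux. Slower conversion leaves more of the protein waiting as LC3-I.

A weak LC3-II band could in principle reflect lower transcription of the LC3B gene. That would require a reduced supply of LC3-I, however, and you have specified similar supply in both lines. It would also tend to weaken both bands together, whereas slower conversion shifts the balance between them, which your LC3-II/LC3-I ratio captures. It does not alter the prediction.

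Untreated ACHN should show both bands, with a clear LC3-II signal. Untreated CAKI-1 should show a stronger LC3-I band, weaker LC3-II relative to actin, and the lowest LC3-II/LC3-I ratio of the four conditions, at roughly half the untreated ACHN value.

Bafilomycin should raise LC3-II by both measures in both lines, because each has working lysosomes to inhibit. Treated ACHN should give the highest values. Treated CAKI-1 should rise above its own baseline while retaining more LC3-I and a lower ratio than treated ACHN. Its absolute gain in LC3-II/actin should be smaller, although the fold increase may be similar, so report the treated-minus-untreated difference within each replicate. The gap between lines in LC3-II/actin may be well under twofold, because the more LC3-I builds up in CAKI-1, the more it offsets the slower conversion.

For the expected results section, I would state that CAKI-1 will show LC3-I accumulation and a lower LC3-II/LC3-I ratio with and without bafilomycin, together with a more modest reduction in LC3-II/actin. Both lines will accumulate LC3-II after treatment, consistent with less efficient lipidation in CAKI-1 and preserved lysosomal turnover.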